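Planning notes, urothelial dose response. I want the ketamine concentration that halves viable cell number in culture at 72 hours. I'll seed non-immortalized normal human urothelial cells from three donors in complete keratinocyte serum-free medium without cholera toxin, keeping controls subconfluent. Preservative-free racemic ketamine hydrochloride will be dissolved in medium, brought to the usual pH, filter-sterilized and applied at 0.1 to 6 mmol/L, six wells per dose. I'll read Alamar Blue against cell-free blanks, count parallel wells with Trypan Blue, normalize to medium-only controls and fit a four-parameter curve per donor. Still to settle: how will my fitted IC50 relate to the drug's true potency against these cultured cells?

The fitted value will reflect potency as long as the loss of signal comes from ketamine and tracks viable cell number. The preparation contains no preservative or solvent, and adjusting the pH removes the acidity of the hydrochloride. Subconfluent controls keep growing, so they will not plateau and mask inhibition. Parallel counts will show whether Alamar Blue is following cell number.

Since I am adding millimolar salt, could osmotic stress account for some of the toxicity? Each ketamine hydrochloride gives two particles, so 6 mmol/L adds about 12 mOsm/kg, with at most a few more from pH adjustment. Against medium of roughly 300 mOsm/kg, that is about 4 to 5% at the top dose, and under 1% at 1 mmol/L. Losing half the cells to hypertonicity would generally take an increase on the order of 100 mOsm/kg or more. The osmotic contribution is too small to move the curve appreciably, so medium-only controls are adequate.

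I'll fit each donor separately, read off the concentration giving 50% of control, and summarize the three values as a geometric mean with their range. The six wells per dose measure technical precision, while the donors provide biological replication.

My fitted IC50 should match ketamine's true potency for halving viable cell number in these cultures at 72 hours, within ordinary assay and donor variation.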